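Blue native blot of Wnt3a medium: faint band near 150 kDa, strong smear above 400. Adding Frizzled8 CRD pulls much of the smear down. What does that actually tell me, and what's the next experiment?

Assuming you mean the smear shifts to lower apparent mass, much of your Wnt3a is in large complexes that can be dissociated and can still bind Frizzled. Such complexes are normal in Wnt3a medium and appear to remain active. The CRD covers Wnt's lipid, so the simplest explanation is that lipid-dependent contacts hold them together. It doesn't distinguish Wnt oligomers from Wnt on lipoproteins or other carriers, or show which form signals.

The 150 kDa band could be Wnt3a with serum afamin, but blue native masses are approximate. Check whether your serum was heat-inactivated, since 56 °C appears to damage afamin and could explain the faint band. If so, conditioning with unheated serum or added afamin should strengthen it, though plenty of smear will remain.

The next experiment is gel filtration with and without CRD, because Coomassie and any detergent can themselves rearrange complexes.

1. Incubate medium with buffer or a CRD titration, roughly 10 nM to 1 µM, for an hour or two. Use monomeric CRD if possible, as an Fc fusion adds mass and can crosslink.
2. Run the buffer control and the lowest effective dose on Superose 6 or Superdex 200 in detergent-free PBS. Blot fractions for Wnt3a, CRD, afamin and ApoA-I. Wnt3a eluting later together with CRD supports dissociation, and coimmunoprecipitation can confirm candidate partners.
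3. Test the untreated fractions in a reporter assay, normalized to Wnt3a content. CRD would inhibit this readout.

Check total Wnt3a on a denaturing blot too, so that loss isn't mistaken for a shift. If you meant a bead pulldown, you have shown binding only, and the same experiment will test dissociation.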